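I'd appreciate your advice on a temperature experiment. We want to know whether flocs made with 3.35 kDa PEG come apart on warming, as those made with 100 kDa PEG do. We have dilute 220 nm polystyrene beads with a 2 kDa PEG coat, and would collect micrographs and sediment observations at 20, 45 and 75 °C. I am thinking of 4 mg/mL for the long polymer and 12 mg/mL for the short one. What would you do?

Before heating anything, find a dose of the short PEG that makes flocs at 20 °C, searching from 15 to 150 mg/mL. Chains this short appear to need far more mass than 100 kDa ones, perhaps 40–50 times more. At 12 mg/mL your beads could be dispersed from the outset, and their appearance at 45 °C would say nothing about flocs coming apart.

Starting from a 300 mg/mL stock, make samples containing 0, 15, 40, 80 and 150 mg/mL, all at your intended bead concentration. Run the long polymer in parallel at 1, 3 and 6 mg/mL. Allow up to two weeks, using the microscope as well as sediment so that you catch the earliest clustering. Check that dilution below onset breaks up the flocs. Should only the long polymer work, I would next try up to about 300 mg/mL from a stronger stock.

Expect the long-chain flocs to disperse at 45 °C and return at 75 °C. Refine each polymer's onset, then begin the heating run with visibly clustered samples just above those concentrations.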